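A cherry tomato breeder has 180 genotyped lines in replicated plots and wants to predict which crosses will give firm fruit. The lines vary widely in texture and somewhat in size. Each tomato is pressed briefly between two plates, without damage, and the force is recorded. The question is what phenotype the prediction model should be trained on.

Suppose the plates report C = aS + bF + N, where S is skin strength, F is flesh firmness, a and b are positive weights, and N collects size, turgor and noise. An allele changing the tissues by s and f shifts C by as + bf. Opposing effects can therefore cancel. Fluctuating turgor also raises residual variance Ve, lowering H² = Vg/(Vg + Ve/r) for genotypic variance Vg and r replicates.

It follows that coarse measurements of S and F could outperform a precise C. Hand scores can do so in strawberry, although the evidence is slim, this mechanism is hypothetical, and tomato needs its own check.

After compression, have trained assessors rate freshly picked fruit on separate nine-point scales, rubbing the skin and squeezing the flesh. Fit each rating with line fixed and date and assessor random. Compare H² across measurements, and correlate genomic predictions with withheld line means over about 100 random 80:20 splits. Retain both ratings as primary unless C does equally well. Because C contains S and F, it can correlate with them while predicting poorly.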